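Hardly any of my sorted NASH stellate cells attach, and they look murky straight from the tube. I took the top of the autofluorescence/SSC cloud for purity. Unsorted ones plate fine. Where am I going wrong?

Most likely taking the top of the cloud is the problem. Enlarged stellate cells with the highest side scatter mostly emerge opaque and without distinct droplets, probably dying or damaged by sorting, yet still look pure by fluorescence. Autofluorescent macrophages sit there too. Since unsorted cells attach, I'd leave the digestion and coating alone.

- Cap side scatter and collect the medium band, using a linear axis to spread it out, preferably from the 561 nm laser. Use 488-excited green for enlarged cells, or violet or UV excitation and a 450/50 filter for quiescent ones. Get your purity by excluding CD45-positive cells, doublets and dead cells with a far-red dye such as DRAQ7.
- Reduce the stress with a 130 micron nozzle at about 10 to 12 psi and a low flow rate.
- Collect into serum-coated tubes containing medium with 20% serum, making sure the stream hits liquid. Plate promptly and densely, ideally without spinning. Use them the same day if possible, since more turn opaque in culture.

On the next run, sort the top and middle of the cloud separately, plus an ungated sample, and compare them with unsorted cells by droplet appearance, trypan blue and attachment. Set the ceiling where opaque cells take over. Even the middle may be only half intact, so sort two to three times what you need. If everything that passed through the machine fails, suspect pressure or collection conditions, and ask about residual cleaning fluid in the lines.

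If you need the most granular cells, or gentler sorting still fails, use your density gradient followed by CD45 magnetic depletion.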